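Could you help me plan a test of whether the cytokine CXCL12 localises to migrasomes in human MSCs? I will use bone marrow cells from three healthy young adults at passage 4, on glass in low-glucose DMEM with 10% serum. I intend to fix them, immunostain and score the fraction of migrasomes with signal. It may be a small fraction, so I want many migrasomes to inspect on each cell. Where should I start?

Start with the coating, because it affects how many migrasomes you have to score. Fibronectin is conventional, but your cells will carry more each at 24 hours on poly-L-lysine. Coat at 5 µg/cm², fix at about 24 hours, and stain for CXCL12 alongside fluorescent wheat germ agglutinin and TSPAN4. Include fibronectin at 5 µg/cm² initially as the TSPAN4 positive control, and compare counts on at least 50 cells per coating in two independent cultures. More migrasomes need not mean identical ones, so report the coating with your result. Score CXCL12 on poly-L-lysine provided it gives your higher count.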